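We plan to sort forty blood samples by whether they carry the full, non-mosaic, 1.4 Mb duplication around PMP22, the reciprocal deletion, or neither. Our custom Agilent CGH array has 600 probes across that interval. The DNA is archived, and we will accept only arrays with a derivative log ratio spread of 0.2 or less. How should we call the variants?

Old DNA raises fears of noisy arrays, but your acceptance limit already excludes those.

The other consideration is that a caller discards candidates by score before anyone sees them. Such a cutoff misleads when some real cases fall on its wrong side. Veterinary laboratories, for example, miss a cattle disease bacterium when they insist that it fail to grow on 1% glycine, which some strains tolerate. On arrays, the vulnerable cases span two to five probes and often barely clear ADM-2 threshold 6. Raising it to 8 loses them while admitting long, shallow artifacts, so finding them takes permissive calling, amplitude filtering and inspection.

Your question contains no such cases. Even the duplication should score roughly 0.58 × √600 / 0.2, or about 70. Run ADM-2 with centralization and GC correction on, use threshold 8 if you want a shorter list, and classify each sample by its call across the interval.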